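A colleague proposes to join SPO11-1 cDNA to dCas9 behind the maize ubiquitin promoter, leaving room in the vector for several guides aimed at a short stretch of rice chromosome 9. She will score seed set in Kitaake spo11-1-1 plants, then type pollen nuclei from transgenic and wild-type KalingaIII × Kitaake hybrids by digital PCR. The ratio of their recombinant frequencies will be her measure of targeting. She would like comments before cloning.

The cDNA insert is what stands out. With this promoter in Kitaake, that version of the fusion fails to rescue spo11-1-1, while the genomic version brings seed set to roughly nine-tenths. Lost splice forms or too little protein could be responsible, but she need not resolve that to act. She should accept the longer vector and test it in homozygous nulls beside dCas9-only controls.

Her pollen comparison also needs a third sample. Across short intervals, digital PCR can call as many false recombinants as true ones, which shrinks an apparent increase. Every run should include mixed KalingaIII and Kitaake pollen, where all recombinant calls are false. She should subtract that frequency from both hybrid frequencies before dividing transgenic by wild type.

Laboratories do not all get the same results, so she should confirm rescue herself and measure her own background, with about 10,000 genotyped nuclei each from the mixture and the wild-type hybrid. I recommend proceeding once the genomic insert and the parental mixture are in the plan.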